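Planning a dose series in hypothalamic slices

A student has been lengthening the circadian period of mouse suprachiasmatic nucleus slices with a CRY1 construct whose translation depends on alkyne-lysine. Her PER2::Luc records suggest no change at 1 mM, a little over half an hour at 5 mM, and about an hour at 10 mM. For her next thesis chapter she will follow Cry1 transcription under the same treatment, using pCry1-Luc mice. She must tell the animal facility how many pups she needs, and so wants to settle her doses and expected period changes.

One of these two reporters is itself part of the machinery being manipulated. PER2::Luc replaces a binding partner of CRY1 with a fusion protein, whereas pCry1-Luc reports promoter activity and leaves PER2 intact. The fusion line appears less sensitive to added CRY1, even though the untreated periods are similar. Copying its dose response would therefore underestimate the effects and discard a useful dose. Wider error bars would not repair this, because the central prediction has to move.

The first and most important step is to add a provisional 0.7–1 h at each dose. The student should expect nearly an hour at 1 mM, about an hour and a half at 5 mM, and about two hours at 10 mM. Although the upper values have roughly doubled, multiplication is a poor rule, since twice zero would still predict nothing at 1 mM.

Second, she keeps 1 mM and sizes the experiment around a discounted effect there, such as 0.6 h. With two primary comparisons against vehicle and 80% power,

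n per group ≈ 19 × (SD/effect)² + 1.

An SD of 0.5 h gives 15 slices. Because the SD could plausibly be anywhere from a third of an hour to an hour, she should refine both inputs by piloting the two lines with a single virus batch.

Third, she allows for damping. At 10 mM the amplitude may fall by about half, leaving some slices without a measurable period. She raises that group by 25%, to 19, retains 5 mM as an intermediate dose, and reports every exclusion.

Finally, she checks that lengthening lasts several cycles, reverses on washout, and appears in calcium rhythms from the same slices. A constant reporting lag could only shift phase.

These estimates rest on little evidence, and other differences between the lines may contribute. They need recalibrating for other tissues or perturbations.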